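A marker is only known to be specific among the cells that someone has examined. That connects both things I read today.

Beads coated with the antibody ACSA-2 are meant to pull astrocytes out of brain tissue. In juvenile mice they also collect many cells of the myelin-forming lineage, probably because some bear the same antigen. The passengers' RNA then gets attributed to astrocytes.

The dye DiI fills a row of three sensory neurons in two related worms, which invites copying the names across. Yet one neuron appears to have gained uptake and another to have lost it, so all three copied names are probably wrong. In each case, a familiar label picks out unexpected cells in new material.

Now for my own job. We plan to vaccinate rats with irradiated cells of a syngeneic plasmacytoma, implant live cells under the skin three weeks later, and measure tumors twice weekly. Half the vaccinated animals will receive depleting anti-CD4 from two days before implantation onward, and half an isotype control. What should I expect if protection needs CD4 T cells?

I am letting one molecule define what gets removed, in an animal containing an extra cell population. Anything sharing that molecule is exposed, and its response gets booked to the intended cells. My antibody corresponds to the beads or dye, and the graft could be the unexpected taker.

If the graft lacks CD4, I expect larger tumors after depletion. If it carries CD4, direct damage could cancel that increase, and I would call useful T cells dispensable. For our rats this is only a suspicion, but the mouse myeloma MOPC315 reportedly expresses CD4, which is probably why anti-CD4 can reduce its growth.

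Since a depleting antibody can hit a tumor of any lineage, my prediction must wait for a stain. I'll test the challenge stock and tumor from untreated rats with the depleting clone, gating out host lymphocytes and using splenocytes as a positive control. If the tumor is positive, I'll drop the injections and compare transfers of immune T cells, with and without the CD4 subset, into naive rats.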